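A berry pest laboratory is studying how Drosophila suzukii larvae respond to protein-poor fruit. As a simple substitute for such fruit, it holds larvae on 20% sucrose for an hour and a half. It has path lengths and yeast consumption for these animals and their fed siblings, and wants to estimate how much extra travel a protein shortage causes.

Subtracting fed from treated path lengths would credit protein with everything the syrup does. The appropriate comparison follows from how the larvae were prepared.

The solution's molarity is (200 g/L)/(342 g/mol), or 0.58 M, so it can withdraw water while withholding protein. As rough bookkeeping:

Extra travel = water contribution + nutritional contribution.

One difference cannot determine two unknowns. Yeast consumption supplies neither, because appetite and movement can have separate causes. We therefore need to restore one resource alone.

Move some treated larvae onto plain water for 15 minutes, keeping all rinses short and equal. Measure their travel (W) alongside that of larvae still on sucrose (S) and fed larvae (F). Then S − W estimates the part that water reverses, while W − F is a remainder that may be nutritional. Repeat these comparisons for yeast consumption, and measure drinking too.

In D. melanogaster, this exposure roughly doubles drinking, and water brings W close to F. That may not transfer to D. suzukii, so try longer recovery times before interpreting any remainder.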